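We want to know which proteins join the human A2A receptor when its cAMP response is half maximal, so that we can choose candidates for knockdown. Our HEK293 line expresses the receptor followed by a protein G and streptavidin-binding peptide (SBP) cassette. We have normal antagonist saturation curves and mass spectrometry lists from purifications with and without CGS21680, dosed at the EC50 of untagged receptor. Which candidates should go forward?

Each list reflects how strongly the cells were signalling, so start from what sets that strength. In a simple operational model, EC50 = KA/(1 + τ), where KA is the agonist dissociation constant and τ grows with receptor number and coupling efficiency. Antagonist affinity appears nowhere in this expression, so it cannot validate your dose.

This C-terminal cassette raises the A2A EC50 roughly twentyfold, probably by hindering Gs, although that mechanism is inferred. With a Hill slope of one, the fractional response is dose/(dose + EC50). Your dose would therefore give about 1/21 of maximum, or 5%, where you intended 50%. More agonist would still leave the cassette where partners bind.

Postpone the ranking and rebuild in the order protein G domains, TEV site, SBP and receptor, ending at the native stop codon. Because τ depends on expression, compare about three clones with untagged lines of similar Bmax. Require EC50(tagged)/EC50(untagged) near one and comparable maxima. Then purify at the measured EC50 and rank partners by enrichment over vehicle per unit receptor, excluding background found in untransfected cells.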